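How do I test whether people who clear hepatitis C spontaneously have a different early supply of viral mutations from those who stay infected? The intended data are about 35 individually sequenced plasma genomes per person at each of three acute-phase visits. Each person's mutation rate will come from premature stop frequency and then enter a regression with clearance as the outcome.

Check what the stop tally represents before fitting the regression. In acute hepatitis C, one person's genomes can carry the same stop at successive visits. With samples this small and ordinary polymerase error, a single origin is likely. Counting every copy could make that person look highly mutable and distort the association.

Tabulate stops by person, position, visit and flanking bases. First give sites with editing signatures, such as G-to-A changes at tryptophan codons, a separate rate. Editing hotspots generate matching stops independently, so combine those only with evidence of shared ancestry.

For each other repeat, multiply genomes sequenced by that substitution's usual rate. If the copies greatly exceed this and occur in nobody else, score one event across all visits. Otherwise, examine the site separately, leaving its copies unmerged unless they are demonstrably related.

Whether this gives truer rates is unsettled, so see whether your conclusion depends on it. Fit the clearance model with the merged rates, refit it with every copy counted, and present both.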